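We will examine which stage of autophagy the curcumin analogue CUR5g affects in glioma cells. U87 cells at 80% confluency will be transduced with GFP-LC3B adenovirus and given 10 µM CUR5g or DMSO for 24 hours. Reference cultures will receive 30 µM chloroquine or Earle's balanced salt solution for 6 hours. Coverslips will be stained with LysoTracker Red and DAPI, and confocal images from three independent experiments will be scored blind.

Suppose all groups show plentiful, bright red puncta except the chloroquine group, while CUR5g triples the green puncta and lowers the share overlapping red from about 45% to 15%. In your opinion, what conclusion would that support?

The obvious reading is that CUR5g blocks a late stage of autophagy, in which autophagosomes form but fail to fuse with lysosomes. Tripling the green puncta would not establish this alone, since either faster formation or slower clearance could produce it. The overlap helps to separate those possibilities. If CUR5g simply induced autophagy, the extra autophagosomes should go on to meet lysosomes, and double-labelled puncta should increase, as expected with starvation. Instead, for every 100 green puncta in control cells, 45 overlap red, while treated cells have 300, of which about 45 still overlap. Essentially all of the increase lies outside acidic compartments.

What could undo this reading is the dependence of LysoTracker on low pH. If CUR5g neutralised lysosomes, fusion could proceed normally, but the resulting autolysosomes would fail to take up the dye and would retain their GFP fluorescence. They would look like unfused autophagosomes, and the overlap would fall for a different reason.

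For that to explain a drop from 45% to 15%, however, a substantial part of the lysosomal compartment would have to lose its staining, leaving the red puncta sparse or dim. They remain plentiful and bright with CUR5g. Chloroquine, which does raise lysosomal pH, diminishes the signal in the same experiment, so the staining can evidently reveal such an effect. LysoTracker could miss a small pH shift, but a shift that leaves lysosomes brightly labelled would not hide them from the overlap count.

The original reading therefore holds. The results would support the conclusion that CUR5g causes autophagosomes to accumulate in U87 cells by impairing their fusion with lysosomes, while the lysosomes remain acidic, which distinguishes its action from that of chloroquine.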